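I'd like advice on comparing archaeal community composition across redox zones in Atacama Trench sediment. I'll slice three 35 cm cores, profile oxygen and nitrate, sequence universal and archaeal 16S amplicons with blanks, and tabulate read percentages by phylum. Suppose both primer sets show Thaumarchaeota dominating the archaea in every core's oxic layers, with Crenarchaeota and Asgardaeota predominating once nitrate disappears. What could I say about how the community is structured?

Let's start with what 16S profiling was built around: cultured organisms and fairly biomass-rich samples. It assumes that primers match the residents and that the DNA comes mostly from cells living there. Trench sediment holds poorly characterised archaea and buried DNA, so we should check both assumptions.

Primers could miss lineages or distort their shares, but to invent this turnover, two different sets would need similar biases that track nitrate in every core. That is unlikely, although the exact percentages remain primer-dependent. Buried DNA, including any delivered by slope failures, would mostly blur the boundary by carrying surface signatures downwards. The Atacama Trench also collects comparatively abundant organic matter, so contamination is unlikely to dominate, and we have blanks to check.

Next, our percentages sum to 100. If Thaumarchaeota fell a hundredfold while the others held steady, those others could predominate without gaining a cell. That is quite plausible here, and we would need qPCR or cell counts to claim that their numbers rise. But our question concerns composition, which changes either way.

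So we can say that the archaeal community is reproducibly stratified in step with redox zonation, shifting from Thaumarchaeota in oxic sediment to relative dominance by Crenarchaeota and Asgardaeota below nitrate depletion. This fits aerobic ammonia oxidisers giving way to anaerobic lineages, though metabolism is inferred, and burial age also changes with depth. We should name the taxonomy version and the classes involved, since Crenarchaeota here probably means largely Bathyarchaeia.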